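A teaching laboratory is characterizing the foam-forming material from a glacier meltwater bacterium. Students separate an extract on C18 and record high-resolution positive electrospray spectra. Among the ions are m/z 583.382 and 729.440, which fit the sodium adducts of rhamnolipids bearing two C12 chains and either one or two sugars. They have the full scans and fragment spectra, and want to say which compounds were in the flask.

Consider three histories for this pair of ions.

If both compounds were in the flask, the column acts on each. The extra sugar normally shortens retention, giving two peaks.

If only the di-rhamnolipid was present, some may lose rhamnose in the source. Because this happens after separation, both ions share one profile at the di-rhamnolipid's retention time.

If only the mono-rhamnolipid was present, some may release rhamnose that attaches to intact neighbors. A weak ion 146.0579 Da heavier then shares one profile with it at the mono-rhamnolipid's retention time. This mechanism is inferred from sparse evidence.

All three histories give the same formulas and can give sugar losses in MS/MS, so those observations cannot choose among them. Retention can, provided the gradient resolves genuine pairs.

It follows that students should overlay the two ion traces and count two compounds only for two distinct peaks. One shared peak dominated by 583.382 indicates a putative mono-rhamnolipid with a probable artifact. To distinguish the last two histories properly, they should compare retention with standards and test whether pure mono-rhamnolipid, similarly concentrated, yields the heavier ion.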